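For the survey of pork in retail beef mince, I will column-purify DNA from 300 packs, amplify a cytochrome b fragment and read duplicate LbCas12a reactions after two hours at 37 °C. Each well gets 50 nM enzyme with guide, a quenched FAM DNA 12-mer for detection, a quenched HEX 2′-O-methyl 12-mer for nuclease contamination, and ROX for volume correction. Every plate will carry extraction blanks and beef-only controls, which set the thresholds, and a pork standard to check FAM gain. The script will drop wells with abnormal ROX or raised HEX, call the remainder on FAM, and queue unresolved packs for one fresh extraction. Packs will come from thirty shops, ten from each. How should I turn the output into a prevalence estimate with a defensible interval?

A pack containing pork counts only if its DNA amplifies, activates Cas12a and then survives my filters. Column purification and an abundant mitochondrial target make amplification a modest worry, blanks cover carryover, and ROX should be indifferent to species. Similarity among packs from one shop is real, but the interval can accommodate it.

The HEX filter is fair only if pork itself leaves HEX unchanged. Activated Cas12a cuts nearby single strands indiscriminately, and although 2′-O-methyl groups should slow it greatly, results on whether it still cuts such reporters differ between labs, and I have not shown that mine withstands 50 nM enzyme for two hours. Strong FAM could also bleed into that channel. My thresholds come from wells where the enzyme is never activated, so even a slight rise could mark true positives as contaminated. Fresh extraction would reproduce the result, and the pork standard, checked only for FAM, would raise no alarm. I am unsure of the size of this effect, but it could push prevalence towards zero with a reassuringly narrow interval.

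Before running the survey, I will read HEX at two hours in a clean pork amplicon dilution series, with and without guide, beside beef controls. If HEX stays flat, the script stands. If it rises with activation, I will stop excluding FAM-positive wells on HEX and judge their contamination from a matched no-guide well instead.

Prevalence will then be positive packs over resolved packs, with agreeing duplicates making one call and disagreements going to re-extraction. The 95% interval will be a Wilson interval using an effective sample size from the between-shop variance and a t value on 29 degrees of freedom. If nothing is positive, I will conservatively use thirty as that size. Alongside it I will give the estimates with unresolved packs counted as all negative and all positive, describing the result as detectable pork DNA in the kinds of shop sampled.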